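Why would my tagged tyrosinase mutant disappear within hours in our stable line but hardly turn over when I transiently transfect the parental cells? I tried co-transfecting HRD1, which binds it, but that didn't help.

Most likely the transient transfection is overloading ERAD, especially if tyrosinase is under CMV. Your stable line probably makes a modest amount per cell, whereas most of the signal on a transient blot comes from cells making far more than they can clear. Excess mutant tyrosinase can also form disulfide-linked aggregates that are hard to extract from the ER.

The HRD1 result fits with that. Binding is only one step, and degradation also needs mannose trimming, lectins such as OS-9, SEL1L and p97. Adding HRD1 alone won't help if one of those is limiting, and it can unbalance the complex.

I'd leave out HRD1 and titrate tyrosinase at 10, 30, 100 and 300 ng per six-well, alongside your usual dose, keeping total DNA constant with empty vector. At about 24 hours, chase with 100 µg/ml cycloheximide for 0, 1, 2, 4 and 6 hours, with the stable line in parallel. Split each transfection across the time points so they start equal, and include a final point with 10 µM MG132. If turnover returns at low doses, that settles it. Compare expression per cell by immunofluorescence too, because similar bands can conceal a few very bright cells. Diluting a CMV plasmid may not get rid of those. If they remain, move tyrosinase to a promoter that is weaker in your line, such as SFFV U3 in HeLa, and titrate again.

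If it still persists, check for aggregation by running the detergent-insoluble pellet and a nonreducing gel. Material in the pellet or at the top of the gel calls for a weaker promoter or an earlier harvest. An Endo H digest will show whether some has escaped the ER, as resistant protein has reached the Golgi and is beyond ERAD. Also run a dilution series of time zero to exclude a saturated blot, and confirm that the plasmid has the same mutation and tag as the integrated construct.

If you need to compare several mutants, inducible or low-copy lentiviral pools are the most dependable fallback. To test HRD1 dependence, knock down HRD1 or SEL1L in your existing stable line for 48 to 72 hours and look for slower decay.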